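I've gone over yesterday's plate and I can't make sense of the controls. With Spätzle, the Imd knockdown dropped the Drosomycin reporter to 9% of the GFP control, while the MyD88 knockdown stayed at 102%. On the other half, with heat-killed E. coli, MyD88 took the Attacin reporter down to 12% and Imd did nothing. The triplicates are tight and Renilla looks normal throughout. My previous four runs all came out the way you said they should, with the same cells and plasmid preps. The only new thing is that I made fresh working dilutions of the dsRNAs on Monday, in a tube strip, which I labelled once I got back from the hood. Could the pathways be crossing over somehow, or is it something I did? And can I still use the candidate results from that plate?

Almost certainly the MyD88 and Imd dsRNAs got swapped, most likely when you labelled Monday's strip. Each gave exactly the result expected of the other, and the dilutions are the only change since four good runs. Crosstalk might add an effect on the other pathway, but it wouldn't also make each knockdown stop working on its own.

Don't use the candidate results yet, because their value depends on which slip happened:

1. The strip was turned round before labelling. Every position would then be mirrored, including any candidates and GFP. Check whether MyD88 and Imd sat in mirrored positions, such as 2 and 7 of eight. If they didn't, a simple reversal is ruled out.

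2. Just those two tubes were filled or labelled the wrong way round. The candidates would then be fine, but this plate alone can't prove it.

3. The strip is right, and the swap happened during plating or in the analysis. Compare your plate map with the spreadsheet first, since that takes two minutes.

Keep the suspect strip. Make fresh dilutions from the original stocks in individual, prelabelled tubes, and repeat the plate with old and new dilutions side by side. If the new controls behave and the old ones stay reversed, it was the strip. If both behave, it was yesterday's plating. Should both be reversed, check the stock labels and remake those dsRNAs from verified templates.

For a quicker answer, if the dsRNAs differ enough in length, run about 100 to 200 ng from each strip tube beside its stock on a 2% agarose gel today.

If the candidates were diluted separately and the GFP tube checks out, their results are probably sound, as the assay itself worked well. If they shared the strip, rely on the repeat rather than relabelling the data by inference. Next time, mark one end of the strip before it goes into the hood.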